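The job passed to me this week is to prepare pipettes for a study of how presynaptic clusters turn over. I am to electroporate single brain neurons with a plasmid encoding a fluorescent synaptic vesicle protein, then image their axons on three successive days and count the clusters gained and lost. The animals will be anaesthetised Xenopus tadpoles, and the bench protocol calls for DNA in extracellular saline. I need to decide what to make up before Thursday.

I pause over the saline, because there is a preparation in which it fails. In blind single-cell plasmid electroporation in the mouse brain, saline and ACSF pipettes detect neurons but do not label them. For that work I would use complete potassium gluconate internal solution.

These animals are tadpoles, though, and extracellular solutions do support single-cell electroporation in tadpoles. Whatever accounts for the failure in mice, it does not stop labelling in the animal I am using. I have no reason to change the bench protocol.

That leaves ordinary preparation. I need purified plasmid at the protocol's concentration, clean saline and freshly pulled pipettes. On the day, I will place the tip in the brain, apply our usual tadpole pulses and let the animals recover. Once the reporter appears, I will choose well-isolated axons and compare their clusters across the three imaging sessions.

For Thursday, I will make up the DNA in extracellular saline and follow the protocol as written.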